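A test built around one version of its target can overlook all the others.

DNA surveys of deep groundwater often identify contaminants from published lists. Because those lists come mostly from work on bacteria, contaminating archaea go unflagged, and can be mistaken for residents when they suit the water's chemistry.

Likewise, an antiserum against a protein's tail can stop binding when a tag is attached there, possibly because it needs a free end. The blot looks empty although the protein remains. Both tests confuse unrecognised with absent.

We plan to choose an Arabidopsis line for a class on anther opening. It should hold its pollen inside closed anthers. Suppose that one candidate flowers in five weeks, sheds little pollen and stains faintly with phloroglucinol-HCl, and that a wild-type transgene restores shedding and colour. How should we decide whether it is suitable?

Here too, one selective test represents a varied class, so unrecognised members will seem to be missing.

| Test | Recognises | Can miss |
|---|---|---|
| List | Familiar bacteria | Archaea |
| Antiserum | Untagged protein | Tagged protein |
| Phloroglucinol | Mainly coniferaldehyde residues | Lignin poor in them |

We could therefore underestimate lignin and imagine a wall unable to open the anther. Yet nearly unstained anthers can retain lignin autofluorescence, probably because composition has changed, and open on time while their pollen aborts. How often this happens is unknown. Rescue cannot decide the matter, since one gene may affect both traits independently.

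Before calling the candidate even "likely indehiscent", compare it with wild type in at least three biological replicates. Section stages 11 to 13, stain with toluidine blue, and apply Alexander stain to intact anthers. Reject it if the anthers open normally around green, collapsed grains. Choose it if they stay shut around purple ones.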